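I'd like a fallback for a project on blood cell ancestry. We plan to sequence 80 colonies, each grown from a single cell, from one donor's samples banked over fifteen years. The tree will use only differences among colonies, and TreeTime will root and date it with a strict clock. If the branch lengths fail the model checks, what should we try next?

Look first at anything that was decided before the fit and then taken on trust, because its error will show up elsewhere. A crystallographer who labels a manganese atom as zinc sees an odd occupancy or apparent mobility, although the fault lies in the label.

Your label is the root, which TreeTime chooses by root-to-tip regression. A wrong root allots branches the wrong amounts of time, and you might mistake that for clones mutating at different speeds. For blood cells this is only a suspicion, since the evidence comes from simulated populations.

Regression can misplace a root even under a valid clock, so free the root before relaxing the clock. Refit with treedater or LSD, keeping the strict clock and enabling root search, then compare placements and repeat the checks. If rooting was the fault, the root should move and the misfit should ease. If it persists, inspect the extreme branches and consider real rate variation, including faster mutation early in development.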